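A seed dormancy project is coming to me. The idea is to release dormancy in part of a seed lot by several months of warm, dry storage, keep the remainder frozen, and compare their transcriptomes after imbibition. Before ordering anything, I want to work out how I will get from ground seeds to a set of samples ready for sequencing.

My habit would be to drop anything with an RNA Integrity Number (RIN) under 8. But what if the score follows the treatment? It does in a strongly dormant red rice, where 16 dry weeks at 30 °C put imbibed seeds about two units below frozen controls, with germination still complete. My seeds may behave differently, but that habit could cost me half the design.

So I need an early look at both lots, soaked as they will be in the main experiment. Matching high scores would let me carry on normally. A gap would call for another extraction method, suited to these seeds, on powder left from both. If that fixes it, I change methods for everything and keep my threshold.

If the stored lot sits at 6–7 either way and the controls stay high, I will sequence them all with one kit and input, inspect coverage on the important genes, and write that RIN is confounded with dormancy status. Today I will ask the facility to allow scores near 6 and set aside pilot seed.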